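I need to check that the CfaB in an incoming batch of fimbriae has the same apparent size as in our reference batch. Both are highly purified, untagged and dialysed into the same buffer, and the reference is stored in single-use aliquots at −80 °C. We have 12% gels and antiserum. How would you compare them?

Damage from repeated thawing is the common concern with a reference, but your aliquots prevent it.

Judging one band by another does depend on what else is in the wells, because unequal backgrounds can make identical proteins migrate differently. Whole-cell lysate, for example, can slow CfaB so that it sits above purified subunit, which is why lysate blots need a standard mixed into lysate. Your batches, however, are both purified and share a buffer. Under those conditions, identical denatured proteins run together.

Simply heat equal amounts in the same SDS sample buffer, load them in adjacent lanes beside a ladder, and blot. Take alignment as agreement in apparent size, and a reproducible gap as a real difference between the batches.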